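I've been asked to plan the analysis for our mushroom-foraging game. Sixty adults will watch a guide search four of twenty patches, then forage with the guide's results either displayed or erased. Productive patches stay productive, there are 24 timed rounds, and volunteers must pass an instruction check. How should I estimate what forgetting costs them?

Any group total would lump together foragers who may react differently, and lumping makes a sharp change in some look like a slight change in all. It's like measuring all the bacterial film in a well when only the bottom layer responds.

My bottom layer would be the few adults who answer an erased demonstration by retracing it completely, barren patches included. I'd charge their losses to forgetting although they recalled every location. The instruction check won't exclude them.

So I'll classify people first: exact copies on at least half the rounds, ignoring all-hit demonstrations. Guessing won't explain those, since remembering two hits and guessing the rest matches just once in 153 tries. I'll report the gap both with and without copiers, descriptively, because erasure itself affects who copies.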